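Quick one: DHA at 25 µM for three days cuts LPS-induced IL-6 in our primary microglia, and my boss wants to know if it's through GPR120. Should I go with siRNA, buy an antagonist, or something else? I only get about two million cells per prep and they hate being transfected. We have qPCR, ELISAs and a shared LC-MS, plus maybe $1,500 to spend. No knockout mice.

I'd skip siRNA and use an antagonist paired with an agonist, after checking that the receptor is there.

1. Run qPCR for Ffar4 (GPR120) in untreated and DHA-treated microglia, with colon or adipose as a positive control and a no-RT control. Expression may be very low, and its absence would largely answer your boss.
2. If it's expressed, test DHA with and without AH7614 (about 1 to 10 µM), added 30 minutes earlier and maintained throughout. Include TUG-891 (1 to 10 µM) with and without AH7614, plus antagonist alone. Mimicry by the agonist and reversal of both effects would support GPR120. Both compounds should fit your budget.
3. Compare one hour of DHA with three days, including a washout before LPS. Receptor signaling should work after short exposure, whereas a slow effect that survives washout suggests membrane incorporation, a strong alternative with your protocol, or conversion to an active product.

At 30,000 cells per well in 96-well plates, one prep covers about 20 conditions in triplicate for IL-6 ELISA. Use three independent preps, match BSA and DMSO, and check viability. Keep albumin low, because it binds these ligands.

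If the effect is slow, check conversion before crediting the receptor. Look for lipoxygenase products such as 17-HDHA by LC-MS, with a cell-free control for oxidation. If they appear, test vehicle, DHA and 17-HDHA with and without the 15-lipoxygenase inhibitor PD146176, confirming that product levels fall. If conversion matters, DHA should lose activity while the product keeps it.

If GPR120 looks unlikely, use the LC-MS to measure phospholipid DHA and try the PPARγ antagonist GW9662 at 1 µM. If it looks likely, self-delivering siRNA is a gentler route to genetic confirmation.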